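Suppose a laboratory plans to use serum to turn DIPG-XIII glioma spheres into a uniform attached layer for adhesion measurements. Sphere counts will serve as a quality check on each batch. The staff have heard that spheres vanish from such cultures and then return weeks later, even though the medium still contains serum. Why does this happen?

Spheres return because ASCL1 and the K27M histone keep some cells of this line in a progenitor state despite serum. The culture first attaches, passes through two to three weeks of increased death, and then regrows floating spheres. Cells lacking either factor do not regrow them, although they form spheres in stem medium. Regrowth reflects a reversible cell state and is not the expansion of a rare genetic subclone.

A sphere-free flask in the second week is therefore no assurance of lasting differentiation. To assess a batch, keep sample flasks in serum through the die-off, retain floating cells at feeding, and inspect weekly. Count spheres in ten random low-power fields at four to five weeks. Measure ASCL1 separately in spheres and attached cells, because by about ten weeks the attached cells have almost none and give a misleading picture of the whole flask. Even those cells resume rapid growth when replated in stem medium.

The laboratory should treat its cultures as mixed, separate the two fractions before measuring adhesion, and avoid describing the attached cells as permanently differentiated.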